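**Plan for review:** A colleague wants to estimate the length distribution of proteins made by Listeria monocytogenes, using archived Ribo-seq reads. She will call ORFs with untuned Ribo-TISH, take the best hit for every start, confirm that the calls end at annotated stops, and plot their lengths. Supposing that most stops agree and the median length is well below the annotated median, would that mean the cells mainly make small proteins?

**Review:** Any in-frame ORF nested in a gene ends at that gene's stop, however short it is. Ribo-TISH run this way often reports such fragments in Listeria, so agreeing stops and a low median would not establish small proteins.

First measure recovery of translated genes, requiring gene and same-strand call to overlap by at least 70% of each one's length. Compare this with recovery at 1%, and inspect genes that pass only there. If they hold short internal calls, plot the annotated lengths of translated genes instead.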